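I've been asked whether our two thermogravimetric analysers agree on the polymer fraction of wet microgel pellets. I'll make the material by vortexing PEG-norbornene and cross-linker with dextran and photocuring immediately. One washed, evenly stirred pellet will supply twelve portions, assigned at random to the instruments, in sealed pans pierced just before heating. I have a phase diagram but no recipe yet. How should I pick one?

Evaporation in the queue is the obvious worry, and the sealed pans deal with it. I would normally pick from a tie-line, which means trusting a resting composition for a mixture caught just after agitation. Such mixtures can be fixed while still partly blended. That is probably why these pellets follow overall PEG instead of the PEG-rich endpoint.

It may well happen in my tube. To mislead me, though, it would need my conclusion to rest on a predicted polymer content, or on a difference between recipes. Both analysers will sample the same pellet, so whatever the vortex does, they ought to return the same number.

I'll take a convenient point on the 30 wt% tie-line, with the dextran-rich phase in excess, and make one batch. Then I'll run six portions on each instrument and report the mean difference with its confidence interval.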